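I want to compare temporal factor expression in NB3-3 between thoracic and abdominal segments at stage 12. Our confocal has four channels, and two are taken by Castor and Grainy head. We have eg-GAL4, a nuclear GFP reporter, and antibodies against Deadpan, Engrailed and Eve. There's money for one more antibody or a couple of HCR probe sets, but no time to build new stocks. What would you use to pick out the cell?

I'd buy anti-Msh and use it alongside eg-GAL4 driving nuclear GFP, which takes only a single cross. Besides NB2-4, NB3-3, NB6-4 and NB7-3, the reporter labels a fifth neuroblast in the thorax, provisionally called NB3-4. It sits where abdominal NB3-3 does, with thoracic NB3-3 one place lateral, so position alone would have you comparing different cells.

1. Stain a pilot batch for GFP, Msh, Deadpan and Engrailed to learn the arrangement in both thorax and abdomen, and how reliably you see all five. NB6-4 and NB7-3 are the posterior, Engrailed-positive pair. Of the rest, NB3-3 is Msh-negative, while NB3-4 (medial) and NB2-4 (anterolateral) are positive.
2. For the experiment, stain for GFP, Msh, Castor and Grainy head, recognising neuroblasts by their large, superficial nuclei. If in doubt, check in a separate Eve stain that your candidate adjoins the small, deeper EL neurons as they appear.
3. Take stacks at 63x with steps of about 0.5 micrometres, and name the cell with Castor and Grainy head hidden to avoid bias.
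4. Compare segments within embryos, separating early and late stage 12, because temporal factors change quickly.

Check for host species clashes before ordering. Chicken anti-GFP, if you can borrow some, avoids most and also boosts a weak reporter.

If GAL4 expression is patchy or late, or you can't get anti-Msh, buy HCR probes for eagle and empty spiracles instead. Their overlap should pick out NB3-3 using the same two channels, but first check that your Castor and Grainy head staining survives the protocol.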